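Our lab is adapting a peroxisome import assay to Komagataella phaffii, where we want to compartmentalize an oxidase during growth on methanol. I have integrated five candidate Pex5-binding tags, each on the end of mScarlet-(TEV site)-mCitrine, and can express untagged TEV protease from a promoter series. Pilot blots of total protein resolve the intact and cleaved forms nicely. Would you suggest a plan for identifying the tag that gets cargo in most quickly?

Build the comparison around where mScarlet accumulates. If the reporter is cut while waiting in the cytosol, mScarlet loses its connection to the tag and stays behind. If import wins, mScarlet is peroxisomal whether or not it is cut later.

A blot counts both cuts alike. Since peroxisomes import folded complexes, TEV can probably hitch a ride on the reporter, and similar band patterns could mask an order of magnitude in import before cleavage. The support comes from budding yeast and is indirect, so the last step checks the outcome in your species.

1. Match reporter expression across the five strains. Cover roughly a hundredfold span of protease expression and add a zero-protease control.
2. Grow the cells on methanol and collect confocal images. Expect mCitrine in puncta under every condition, and mScarlet in puncta when protease is absent. These controls establish targeting but say little about speed.
3. Select a single protease setting at which you can quantify red signal both inside and outside peroxisomes.
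4. Segment peroxisomes in the mCitrine channel. After background correction, calculate B as their mean red intensity divided by the cytosol's.
5. Estimate v, the fraction of cell volume they occupy, from image stacks. Methanol greatly enlarges these organelles, so the baker's yeast estimate of 0.0085 will not apply.
6. Compute f = Bv/(Bv + 1 − v), the approximate proportion imported ahead of cleavage, and favour the highest value.
7. Verify the order with an enzyme whose substrate crosses the membrane poorly. For example, tagged VioE with cytosolic VioA and VioB makes less prodeoxyviolacein when better sequestered. Compare several expression levels with matched pex5Δ cells, using a carbon source on which that mutant can grow. Finally, retest the winner on your oxidase, because neighbouring residues influence the signal.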